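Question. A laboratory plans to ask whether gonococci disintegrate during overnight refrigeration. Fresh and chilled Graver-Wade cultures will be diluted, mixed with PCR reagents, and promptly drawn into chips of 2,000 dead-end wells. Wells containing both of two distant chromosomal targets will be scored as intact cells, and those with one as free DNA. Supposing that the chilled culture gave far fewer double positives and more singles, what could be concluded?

Model answer. The assay records the state of the sample at the moment of partitioning, and by then it has received a second treatment, the detection reagents. When preparing a measurement can cause the very damage being measured, the readout cannot tell earlier damage from its own.

Gonococci lyse in PCR reagents, and DNA freed before loading spreads among the wells. The extra singles could therefore come from cells that broke in the refrigerator, or from cells that stayed whole overnight and broke in the mix. The fresh control does not settle this, since chilled cells might be more easily lysed. One could conclude that chilling changes the cells, but not that they disintegrate during storage, and the fraction still intact would probably be underestimated. Prompt loading limits the exposure without showing it to be harmless.

To answer the question, the laboratory should put the cells in the wells before adding reagents, so that any lysed by the mix still register as double positives. Dilute each culture in fresh Graver-Wade to give about 0.1 cells per well, and load 2.5 µL alone. Add 8 µL of mix containing 5 µL of 2x master mix, then seal with oil straight away.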